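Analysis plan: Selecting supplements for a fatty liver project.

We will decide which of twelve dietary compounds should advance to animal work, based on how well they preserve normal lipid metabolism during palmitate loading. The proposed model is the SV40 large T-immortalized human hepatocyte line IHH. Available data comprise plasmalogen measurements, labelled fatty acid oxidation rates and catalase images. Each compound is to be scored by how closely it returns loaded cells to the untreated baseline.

First, we will replace the baseline, because untreated IHH cells are already markedly deficient in plasmalogens and phytanic acid α-oxidation. They lack PEX7 and leave proteins with peroxisomal targeting signal 2 (PTS2) in the cytosol. The proposed score would reward a return to that state, and normal catalase images and β-oxidation would conceal the problem.

1. Plasmalogen scores will come from new experiments in control skin fibroblasts, using C18:0 dimethylacetal divided by C18:0 methyl ester. HepG2, whose levels are sometimes very low, will contribute only if our stock is comparable to fibroblasts assayed with it.
2. Scores for α-oxidation will come from HepG2, in pmol per hour per mg protein.
3. Every scoring culture must show punctate thiolase and its cleaved form on a blot, in addition to punctate catalase.
4. Our IHH will undergo the same tests, since the defect has been described in one stock only. Unless it passes, its data will be reported separately as a deficiency model and will not determine which compounds advance.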